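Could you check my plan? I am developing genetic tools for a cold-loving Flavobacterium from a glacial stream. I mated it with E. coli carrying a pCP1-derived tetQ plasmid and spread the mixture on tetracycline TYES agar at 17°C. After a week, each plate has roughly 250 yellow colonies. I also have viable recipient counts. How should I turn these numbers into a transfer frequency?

Hold off, because those colonies do not yet show transfer. In the related F. psychrophilum, tetracycline TYES can let hundreds of recipients through by days 6–7, even when the donor has no plasmid. Whether your isolate does this needs testing.

1. Repeat the mating beside one using the plasmid-free donor, matching cell numbers, agar batch and incubation. Inspect both daily.
2. If their counts are similar, change the marker. Replace the tetQ coding sequence with aac(6′)-aph(2″), keeping its expression signals. In F. psychrophilum, expect transconjugants in 3–4 days on 10 µg/mL gentamicin, with an empty control. That guidance comes from one strain, so first check that gentamicin inhibits yours at full plating density.
3. Pick while the control is blank, restreak beside the parent, and extract the plasmid. PCR from the original plate may detect leftover donor DNA.
4. Calculate frequency as (colonies × fraction confirmed) / (fraction plated × total viable recipients).

If your tetracycline control stays empty and your picks contain the plasmid, you can keep your present vector.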